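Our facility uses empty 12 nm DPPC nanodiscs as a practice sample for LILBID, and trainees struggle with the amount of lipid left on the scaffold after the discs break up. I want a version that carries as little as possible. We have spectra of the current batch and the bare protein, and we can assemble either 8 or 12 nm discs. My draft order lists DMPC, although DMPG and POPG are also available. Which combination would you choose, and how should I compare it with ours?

I would order DMPG and use the 8 nm scaffold. DMPC looks attractive because it has short tails and no net charge, but PC retention hardly changes among the common dimyristoyl, dipalmitoyl and dioleoyl forms. PG gains nothing from its charge or hydrogen bonding, and with short saturated chains it leaves considerably less behind.

The lipid change matters most and should cut your count by a third or more. Shrinking the disc should remove several additional molecules. POPG would probably offer a smaller improvement.

Make DMPG discs in both sizes so that you can see each effect. Reject batches with uneven size exclusion profiles, and be wary of scaffold trimers or tetramers, because poor assembly can also produce low counts.

Record negative ions from 50 mM ammonium acetate near pH 7, with the same disrupting laser energy throughout. Convert to mass and take each monomer's full width at half height. Subtract the width of the matching bare scaffold, then divide by the mass of one lipid.

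These expectations lack error estimates, so repeat the preparations and inspect the adduct ladders before adopting the new sample.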